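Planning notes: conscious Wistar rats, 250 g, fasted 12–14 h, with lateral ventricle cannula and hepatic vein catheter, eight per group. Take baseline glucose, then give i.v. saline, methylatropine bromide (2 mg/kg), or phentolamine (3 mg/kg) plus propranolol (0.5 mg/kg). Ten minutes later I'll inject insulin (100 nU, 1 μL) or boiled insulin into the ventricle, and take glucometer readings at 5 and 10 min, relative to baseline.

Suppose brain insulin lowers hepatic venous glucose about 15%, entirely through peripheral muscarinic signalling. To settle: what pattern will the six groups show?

Your glucometer reports the glucose concentration leaving the liver, which depends on incoming glucose, hepatic release and blood flow. The blockers can affect these without any brain insulin, and because baseline precedes them, their effects will be included in every percentage change.

Methylatropine removes resting muscarinic tone, but I would expect little acute glucose change in a fasted rat. Phentolamine plus propranolol could shift it more, by altering insulin secretion, adrenergic drive to the liver and perfusion. A drift of several percent is plausible. However, each blocker has its own boiled-insulin group, which shows that drift on the same schedule. If brain insulin did nothing, each pair would simply match. To hide a real 15% effect, the blocker would have to push glucose output near a floor or provoke strong counterregulation. That is unlikely over this short interval, with glucagon still supporting output, and it would show up as a large fall in the blocker's control group.

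The other question is whether methylatropine could block the response inside the brain. As a quaternary compound it enters poorly, so its action should be predominantly peripheral, and 2 mg/kg should give ample blockade throughout your sampling period.

With intravenous saline, expect active insulin to lower glucose about 15% by around 10 minutes, while boiled insulin stays near baseline. With methylatropine, the active and boiled groups should be alike, both probably near baseline. With phentolamine plus propranolol, active insulin should still read roughly 15% below its boiled control, even if both shift somewhat. The 5-minute differences may be smaller. Compare active minus boiled insulin within each pretreatment, then test whether that difference shrinks with methylatropine. It should disappear there and persist under adrenergic blockade.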